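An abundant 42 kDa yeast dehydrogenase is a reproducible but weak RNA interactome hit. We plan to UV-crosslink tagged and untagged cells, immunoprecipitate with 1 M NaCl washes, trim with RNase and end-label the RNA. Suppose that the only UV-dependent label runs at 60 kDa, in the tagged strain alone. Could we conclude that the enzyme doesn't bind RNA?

Sticky beads are the usual worry, but they would affect the untagged sample too. More troubling is that one expected value decides what counts. Such criteria selectively lose atypical true cases, as when microarray score cutoffs discard real DNA deletions that span few probes.

Here the criterion is mass, and the casualty could be a scarce, slow form of the enzyme that binds well. Precedent is thin, but we risk crediting its binding to a contaminant.

Probe the same membrane for the tag, including long exposures, and match the label to every tagged species. Divide each one's background-subtracted radioactivity by its own unsaturated tag signal. A blank 42 kDa band may still bind but label poorly. A match at 60 kDa suggests a binding subpopulation, although even its presence without UV wouldn't prove that it existed in cells. Before reporting it, exclude cleavage after lysis, chiefly a concern for faster bands, by incubating lysate with and without protease inhibitors.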